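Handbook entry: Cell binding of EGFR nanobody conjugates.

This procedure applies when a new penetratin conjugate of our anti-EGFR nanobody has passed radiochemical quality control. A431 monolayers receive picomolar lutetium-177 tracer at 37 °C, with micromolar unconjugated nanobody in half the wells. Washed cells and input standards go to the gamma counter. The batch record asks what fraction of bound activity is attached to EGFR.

A figure taken straight from total minus blocked can credit EGFR with background, because unconjugated nanobody may displace receptor-independent binding too. Do not enter it as a minimum.

1. **Run EGFR-knockout cells with and without blocker beside the A431 wells.** Only this pair reveals displaceable background. Match cell amounts, concentrations, time and temperature so the drops are comparable.
2. Test unmodified tracer likewise. Almost complete blocking and negligible knockout binding confirm that the reagents work.
3. Strip with cold acid, since warm cells internalize tracer. Express each fraction as percent of input.
4. Calculate (A431 drop − knockout drop) ÷ A431 total. This discounts the displaced background. Propagate four errors, since every condition contributes.
5. Compare blocked wells. Higher A431 residuals suggest incomplete competition or unequal backgrounds, so titrate blocker on both lines and mark the entry approximate.
6. Repeat for each peptide and stereoisomer, because their backgrounds differ.

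Without negative cells, record only "blockable." This correction is unvalidated and its evidence slight. The effect is untested at 4 °C, so keep both knockout conditions in cold assays.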